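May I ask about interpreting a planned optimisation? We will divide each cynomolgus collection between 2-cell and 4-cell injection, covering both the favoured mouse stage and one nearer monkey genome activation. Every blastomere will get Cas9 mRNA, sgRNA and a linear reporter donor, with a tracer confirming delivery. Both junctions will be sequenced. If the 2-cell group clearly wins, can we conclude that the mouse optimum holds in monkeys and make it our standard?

A reader's first objection would be missed blastomeres in the 4-cell group, which your tracer rules out. My concern is that both candidates were chosen by reasoning from another species. A search confined to borrowed expectations can produce a convincing winner while the true optimum lies outside the range tested.

You have left out the zygote. In cynomolgus embryos, knock-in drops steeply from zygotes to two cells, and drops again at four. Your supposed result fits that decline perfectly, yet you would read it as confirming the mouse advantage and standardise on an inferior stage. The reason for the decline is unknown, and its size at your locus is uncertain because the evidence is sparse.

Add a zygote group from the same collections and treat it as the standard to beat. Look for two pronuclei from about six hours after sperm injection, then inject 1–3 pl. I would reassign the 4-cell allocation to zygotes with transient POLQ knockdown, which restrains a competing repair pathway. Give them CasRx mRNA at 100 ng/µl and three or four POLQ guides at 50 ng/µl each, give the other zygotes CasRx with control guides, and compare over at least three rounds.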